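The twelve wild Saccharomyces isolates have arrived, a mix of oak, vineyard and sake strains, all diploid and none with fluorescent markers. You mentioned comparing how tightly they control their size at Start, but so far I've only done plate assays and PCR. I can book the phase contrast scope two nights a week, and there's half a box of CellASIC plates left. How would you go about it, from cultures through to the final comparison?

I'd film daughters from birth to budding and compare how strongly birth size predicts G1 duration and growth. Budding is a reasonable proxy for Start without markers.

1. Check for clumping and pilot two strains, including a diploid reference such as BY4743. Confirm that your plates suit diploids, usually Y04C or Y04D.
2. Grow overnight in synthetic complete with 2% glucose at 30°C, staying below OD600 0.5. Several dilutions ensure one is ready.
3. Sonicate briefly, load sparsely and perfuse at about 2 psi.
4. Image every three minutes for eight to ten hours at 40x or 60x, with autofocus.
5. Run three isolates plus the reference per plate, reshuffling between nights. Three replicates take twelve plates and six weeks.
6. Segment with YeaZ or Cell-ACDC, checking birth and budding by eye. Aim for 50 daughters per strain per run, born in the chamber at least 100 minutes before filming ends.
7. Regress ln(budding volume/birth volume) on ln(birth volume). A slope near minus one means tight control, and zero means none. Compare slopes in a mixed model with night as a random effect, and report the coefficient of variation of budding volume too.
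8. Before ranking strains, compare curves of G1 minutes against birth volume. At a given birth size, G1 duration barely depends on growth rate, so slower growth alone can flatten the volume slope. This may not hold beyond laboratory S. cerevisiae doubling in roughly 85 to 125 minutes, so check that an isolate's curves coincide across carbon sources.

If plates are short, pilot on agarose pads. Smooth volumes over several frames, since noise in birth size mimics size control, and confirm the extreme strains by tagging Whi5.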